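A pharmacologist would naturally assume that disabling half of a drug reveals what that half does. Yet when a drug destroys its target by recruiting two enzymes, a version that recruits only one can work just as well. It probably builds up more inside cells and acts through the remaining enzyme.

Cell biologists meet something similar with lamins, the proteins that form a mesh lining the nucleus. A mutant that assembles badly can still sit at the nuclear rim, because a lipid anchor holds it there. Removing the anchor exposes the defect.

In both cases, a second means of reaching the outcome hides the loss of the first.

Exercise

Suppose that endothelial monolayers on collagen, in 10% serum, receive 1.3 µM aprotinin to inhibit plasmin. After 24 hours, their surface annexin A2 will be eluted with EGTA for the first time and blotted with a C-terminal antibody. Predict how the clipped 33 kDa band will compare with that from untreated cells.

Solution

The experiment disables one cause and reads a result that carries little trace of how it arose. Any surviving cause will therefore make the disabled one seem irrelevant.

Plasmin corresponds to the enzyme that the drug no longer recruits, or to lamin assembly. The counterpart of the remaining enzyme, or the anchor, is a chymotrypsin-like activity that probably comes with the serum. Analogy cannot tell you this, but that activity can produce most of the band, and plasmin's fragment runs almost on top of it. Expect barely any change, which could be misread as proof that plasmin never cuts.

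Blocking either protease leaves the other cutting. To preserve the 36 kDa protein, strip the cells with 10 mM EGTA for 20 minutes at 4°C, then culture with 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin together. Run untreated and single-inhibitor wells alongside, comparing band position and sharpness as well as strength.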